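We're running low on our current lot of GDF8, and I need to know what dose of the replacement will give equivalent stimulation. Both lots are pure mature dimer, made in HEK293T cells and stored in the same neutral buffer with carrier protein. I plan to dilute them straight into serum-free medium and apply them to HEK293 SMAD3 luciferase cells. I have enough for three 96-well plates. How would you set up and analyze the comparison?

Most people would run the two dose curves side by side and compare their midpoints, and that is the right approach here.

This reporter does overstate GDF8 activity in a related experiment, where latent complex is partially purified from HEK293T medium and activated with acid. Even empty-vector material gives a signal after that treatment. Your lots are already pure and mature, and they reach the cells with no activation step, so you can read their responses directly.

1. Seed the reporter cells evenly at your usual density and let them attach overnight. Fill the outer wells with medium to limit evaporation.

2. Prepare eight threefold dilutions of each lot, centered on the concentration that normally gives half your maximum response. Keep the amounts of storage buffer and carrier equal throughout.

3. Apply both series in triplicate on the same plate, along with your usual vehicle wells. Alternate the lots across the plate so that position doesn't favor either one.

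4. Incubate for 18–24 hours, then measure luciferase with the same settings for every well.

5. Subtract the mean vehicle reading and fit a four-parameter logistic curve to each lot. Where the slopes and plateaus agree, refit with those shared and obtain each EC50, the concentration giving a half-maximal response. If the shapes differ, simply read off the new-lot concentration that matches your usual response.

6. For matching curves, calculate the replacement dose as old dose × (EC50 of new lot ÷ EC50 of old lot). A lot with twice the EC50 needs twice the concentration.

7. Run the other two plates on separate days with fresh dilutions, and take the geometric mean of the three new-to-old dose ratios.

Write that factor on the new lot's box and use it to set your working dose.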